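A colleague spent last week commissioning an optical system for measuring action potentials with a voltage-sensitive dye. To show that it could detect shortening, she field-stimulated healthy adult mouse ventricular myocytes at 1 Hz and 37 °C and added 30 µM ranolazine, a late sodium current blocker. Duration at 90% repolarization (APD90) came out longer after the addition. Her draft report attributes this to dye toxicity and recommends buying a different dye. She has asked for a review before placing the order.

The order should wait, because the system may have reported a real effect. Ranolazine at this concentration prolongs APD90 in mouse ventricular myocytes while inhibiting late sodium current. Expecting shortening is understandable, as the drug blocks an inward current and mice make little use of IKr, its best-known off-target. It presumably acts on additional currents, however, and these have not been identified. It is therefore unsuitable as a control for shortening here.

The validation should be repeated as follows.

1. Replace the control with 10 µM eleclazine. This matters most. The more selective blocker shortens APD90 even in wild-type cells, apparently because basal late current contributes to their action potential, so no disease model is needed.

2. Establish that the stock works. Apply one-second voltage clamp steps from −120 to −20 mV at ten-second intervals, before and during drug exposure. Subtract the trace obtained with N-methyl-D-glucamine in place of external sodium, integrate between 350 and 800 ms, and normalize to cell capacitance.

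3. Image each cell before and after the same concentration, keeping rate and temperature unchanged. Report 100 × (drug APD90 − baseline APD90)/baseline APD90.

4. Report triangulation too, calculated as APD90 minus the duration at 25% repolarization, provided the system resolves that early phase. Changes may lie mainly in the tail.

5. Give dye-loaded vehicle cells identical timing and illumination. This tests directly for the toxicity and drift that the draft assumes.

6. Record responses to both drugs with a patch electrode in some dye-free cells. The available evidence is too modest to supply a pass mark, so these recordings should set the expected sizes.

If vehicle cells stay stable and the optical and electrical responses agree, the dye can stay. If APD90 also lengthens with vehicle, she should investigate dye loading, light exposure and cell health. Other species or pacing rates will need their own check of the control drug.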